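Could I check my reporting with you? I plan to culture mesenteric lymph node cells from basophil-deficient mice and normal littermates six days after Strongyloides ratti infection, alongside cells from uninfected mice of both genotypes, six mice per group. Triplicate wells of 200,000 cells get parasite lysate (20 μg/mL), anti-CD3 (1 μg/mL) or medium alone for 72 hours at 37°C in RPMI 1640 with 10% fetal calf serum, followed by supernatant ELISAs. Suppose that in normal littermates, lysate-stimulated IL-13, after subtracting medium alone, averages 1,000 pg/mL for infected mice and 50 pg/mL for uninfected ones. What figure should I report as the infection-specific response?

The calculation involves two subtractions. Removing the medium-only value accounts for spontaneous secretion, including that from cells already activated in the animal. Removing the uninfected value then accounts for whatever the lysate induces without prior infection. The first has already been done, leaving 1,000 minus 50 pg/mL.

One possible concern is that resting cells from uninfected mice survive culture less well than activated cells, so that their low output reflects death and exaggerates the infection-specific difference. To change the interpretation, that loss would have to be severe. Even if only half as many uninfected cells remained functional, a proportional correction would raise their value to 100 pg/mL and lower the difference only to 900. Explaining the whole gap would require roughly a twentyfold disadvantage, which is unlikely for freshly isolated lymph node cells handled together in this medium.

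The anti-CD3 wells also provide a check on gross failure, since a clear response shows that viable, responsive T cells were plated. Naive cells may make little IL-13 even with anti-CD3, so IL-2 or IFN-γ is the more informative readout for that purpose. A low lysate response is itself expected in uninfected mice, which have very few parasite-specific T cells and have not primed them to make type 2 cytokines. There is therefore no good reason to treat 50 pg/mL as an artefact.

The figure to report is 950 pg/mL of infection-specific, lysate-induced IL-13 in normal littermates, from 200,000 cells per well over 72 hours. The two medium-subtracted means, 1,000 and 50 pg/mL, should appear alongside it, with a confidence interval for the difference based on the six mice per group. The basophil-deficient response should be calculated in the same way against its own uninfected controls.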